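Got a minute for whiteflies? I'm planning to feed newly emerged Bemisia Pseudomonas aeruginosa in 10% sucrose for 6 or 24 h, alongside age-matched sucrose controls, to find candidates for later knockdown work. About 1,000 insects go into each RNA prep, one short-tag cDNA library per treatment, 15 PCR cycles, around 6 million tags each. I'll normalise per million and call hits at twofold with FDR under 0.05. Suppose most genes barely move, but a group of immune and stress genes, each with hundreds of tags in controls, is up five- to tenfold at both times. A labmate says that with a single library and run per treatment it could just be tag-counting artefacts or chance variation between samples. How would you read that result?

Your counts reflect each transcript's share of the library, so consider what you would see with no response. At a few hundred tags, sampling noise is roughly 5–10%, far short of fivefold. Sequence-specific ligation and PCR biases largely cancel when you compare the same tag, and a normalisation shift would move the other genes too.

Chance differences between samples deserve more thought, because with single libraries your FDR reflects counting noise alone. However, pooling 1,000 insects averages out individual variation. A cage effect, such as overheating, could induce stress genes, but it would have to hit the bacterial group at both times and raise immune genes as well. That is possible but much less likely than a treatment response.

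The bacteria might also reduce feeding, so some stress genes could be responding indirectly. That would still be a real consequence of exposure, and it affects which candidates you favour.

I would read this as real induction associated with Pseudomonas feeding, and a sound basis for choosing candidates. Your labmate's concern applies mainly to low-count hits near twofold. Prioritise the immune genes raised at both times, and confirm them by qPCR in a fresh feeding before knockdown.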